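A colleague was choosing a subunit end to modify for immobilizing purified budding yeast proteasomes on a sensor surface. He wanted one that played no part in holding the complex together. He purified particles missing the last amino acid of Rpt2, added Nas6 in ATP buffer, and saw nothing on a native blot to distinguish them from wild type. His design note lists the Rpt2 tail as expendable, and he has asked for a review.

Retest with the entire three-residue HbYX motif deleted before calling this tail expendable. Trimming one residue works for exposing Rpt3 and Rpt5 defects, but Rpt2 trimmed that way resists Nas6 even though its tail contributes to stability. The complete deletion is viable and supplies enough 26S. Compare it with wild type at 0, 0.1 and 1 µM Nas6, going higher if needed, and look for modest loss of doubly capped particles with release of regulatory particle. The Rpt2 evidence is qualitative, so run the existing mutant alongside to check the difference yourself.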